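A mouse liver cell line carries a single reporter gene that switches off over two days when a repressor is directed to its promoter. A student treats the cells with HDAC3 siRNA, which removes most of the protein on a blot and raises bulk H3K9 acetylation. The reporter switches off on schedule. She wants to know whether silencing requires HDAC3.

**1. Why can't she rule HDAC3 out?**

One promoter may need so few molecules that the leftover pool supplies it, however convincing the whole-cell results look.

**2. What should she measure?**

She should follow promoter HDAC3 and H3K9ac by ChIP before and throughout silencing. Using IgG-subtracted percent input, she divides knockdown occupancy by non-targeting control occupancy wherever the latter clearly exceeds background, and normalizes acetylation to H3.

**3. Which result would support dispensability?**

Silencing must proceed while HDAC3 stays near background and acetylation stays high. Reduced or late arrival leaves the question open.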